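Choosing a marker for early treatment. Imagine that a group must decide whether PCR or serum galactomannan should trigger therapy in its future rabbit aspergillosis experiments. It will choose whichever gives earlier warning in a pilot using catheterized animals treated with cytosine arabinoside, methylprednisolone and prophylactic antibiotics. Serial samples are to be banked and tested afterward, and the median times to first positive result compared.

A first positive result marks detection only if the animal was previously negative. Under this regimen, some rabbits have a galactomannan index greater than 3 before inoculation, and it stays unchanged thereafter. Scored as instant detections, they would flatter galactomannan and could lead the group to choose the wrong trigger. Support for the phenomenon is still anecdotal, but as much as about a third of the galactomannan data can be lost.

These results are probably spurious, and whether they originate with the animal or its preparation is an open question. Serum should therefore be tested on receipt and again once preparation is complete, with results read before inoculation. An index greater than 3 disqualifies the rabbit, and a weaker positive calls for repetition.

When a high baseline is recognized only afterward, that animal's galactomannan series is excluded on its pre-inoculation value, and the exclusion is reported. Any pharmacokinetic data are kept. The group should choose its trigger by comparing the two markers only in rabbits that demonstrably began negative.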